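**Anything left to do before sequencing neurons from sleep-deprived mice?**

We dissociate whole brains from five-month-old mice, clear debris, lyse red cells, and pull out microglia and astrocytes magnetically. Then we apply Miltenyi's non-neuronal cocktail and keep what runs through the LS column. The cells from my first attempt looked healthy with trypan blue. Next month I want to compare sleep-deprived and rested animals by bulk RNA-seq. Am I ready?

The usual move is to label the flow-through "neurons" and sequence it, but that tube receives every cell that bound too few beads. Trypan blue cannot tell you which cells those are. Some labs get 90% purity or more, while others retain plenty of endothelium or oligodendrocytes, whose varying abundance can create false expression differences.

Check your own prep by RT-qPCR, comparing Map2 and Tubb3 with Pecam1, Cldn5 and Olig2. Strong Olig2 is a reason to try an anti-O4 depletion before the cocktail. Strong Pecam1 and Cldn5 call for about 10 µL of CD31 MicroBeads per brain, added at the anti-biotin bead step.

The evidence for that tweak is thin, so process one suspension with and without it. Calculate Ct(Cldn5) − Ct(Map2) for each half. A rise of three cycles would mean about eightfold less relative endothelial signal.

Also quantify your RNA, since cell recovery varies more than tenfold between protocols. If you cannot reliably get around 100 ng, make low-input libraries for both groups.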